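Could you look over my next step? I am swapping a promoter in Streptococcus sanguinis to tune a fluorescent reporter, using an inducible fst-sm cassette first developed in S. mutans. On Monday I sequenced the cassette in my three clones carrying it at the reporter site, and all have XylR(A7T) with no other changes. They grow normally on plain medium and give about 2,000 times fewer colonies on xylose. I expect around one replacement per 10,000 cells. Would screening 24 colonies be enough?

Colonies on your xylose plates will come from two sources: true replacements and cells that escape selection while keeping the cassette. Escapers can overwhelm a screen when someone relies on figures from a different host, site or repressor variant. Your counts come from the sequenced clones you will actually transform, so that concern does not apply. Go ahead with the standard procedure.

Your fold reduction is R = 2,000 and your replacement frequency is f = 0.0001. The expected correct fraction is p = f/(f + 1/R), or one in six. For a 95% chance of at least one hit, you need ln(0.05)/ln(1 − p) colonies, which rounds up to 17. Your 24 are enough and should contain about four replacements.

Transform one clone with the new promoter fragment, and plate it on xylose beside a no-DNA control. Expect only a modest excess over the control at this frequency. Patch 24 colonies to check marker loss, then sequence the promoter in the sensitive ones. If an unexpected phenotype appears, use complementation to check for a secondary mutation.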